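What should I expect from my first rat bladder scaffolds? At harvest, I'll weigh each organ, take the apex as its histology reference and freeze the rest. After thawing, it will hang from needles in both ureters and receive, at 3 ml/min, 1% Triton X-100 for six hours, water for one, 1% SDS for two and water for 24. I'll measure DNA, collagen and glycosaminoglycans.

Pumping into a hollow organ always makes me ask how the liquid gets out. A rat bladder with only its urethra for an exit fills, loses matrix and retains DNA, probably because the wall stretches and debris resettles. That requires trapped fluid, though, and taking your reference sample leaves the apex open. Your solutions will run straight through, which is the condition under which this schedule works.

Expect collagen and glycosaminoglycans near native levels, and DNA down by roughly nine-tenths, though not necessarily below the usual dry-weight limit. Go ahead as written, with the cut apex as your drain.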